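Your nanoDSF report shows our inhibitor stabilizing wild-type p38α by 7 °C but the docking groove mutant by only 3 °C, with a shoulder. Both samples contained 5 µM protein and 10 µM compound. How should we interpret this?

The inhibitor binds both proteins, but the smaller shift doesn't by itself show weaker binding to the mutant. A shoulder suggests overlapping transitions, so treat the 3 °C as approximate.

The likeliest explanation is incomplete saturation. With only a twofold excess of compound, weaker binding or less dissolved compound than intended can leave some protein melting early. Alternatively, the mutant prep may contain a misfolded or differently phosphorylated population, or the mutation may let the two kinase lobes unfold separately.

First, look at the mutant's DMSO trace. If the shoulder is already there, suspect the protein, check its intact mass and repurify by size exclusion. If it appears only with compound and sits near the unbound melting temperature, partial occupancy is more likely. Check the individual 330 and 350 nm channels, and scattering if recorded, for optical interference or aggregation.

Next, titrate both proteins with 2.5 to 100 µM compound at matched DMSO, including compound-only blanks. An occupancy shoulder should disappear as concentration rises, whereas one from heterogeneity or separate lobes should persist. Melting temperatures can keep climbing past saturation, so don't wait for a plateau. To claim that the mutation changes affinity, measure both proteins by SPR or ITC at 25 °C.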